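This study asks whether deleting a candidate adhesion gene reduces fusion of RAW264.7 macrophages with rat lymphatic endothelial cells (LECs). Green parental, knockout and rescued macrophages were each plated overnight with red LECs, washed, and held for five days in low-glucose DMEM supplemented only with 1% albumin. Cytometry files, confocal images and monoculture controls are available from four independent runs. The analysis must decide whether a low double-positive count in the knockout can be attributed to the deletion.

The primary outcome will be 100 × double-positive cells / all red cells, calculated among live singlets. Gates will be fixed from single-color samples before genotypes are revealed, and monocultures mixed at harvest will define background.

Low counts are hard to interpret when co-cultures remain in serum-rich medium, because even competent macrophages then form few hybrids. These cultures spent all five days in DMEM and albumin alone, so that concern does not apply. The counts will be analyzed as collected, with no repeat under different culture conditions.

Replicate wells will be averaged within each run. Genotypes will be compared in a linear model with run as a blocking factor, and differences will be reported with 95% confidence intervals. A decrease in the knockout that is reversed by rescue will be read as evidence that the gene contributes.

Viability will be reported alongside the outcome. A blinded observer will distinguish fusion from engulfment by scoring cytoplasmic mixing and multiple intact nuclei. Conclusions will concern fusion capacity in stressed cultures and will not extend to rates in tissue.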